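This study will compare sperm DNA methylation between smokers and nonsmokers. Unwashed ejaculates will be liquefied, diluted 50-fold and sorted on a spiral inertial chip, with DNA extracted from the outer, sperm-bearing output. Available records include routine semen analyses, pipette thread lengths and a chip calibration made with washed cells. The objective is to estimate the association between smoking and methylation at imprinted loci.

Each methylation value arises from all the DNA in the collected fraction, including leukocyte DNA. In viscous semen, most leukocyte-sized particles can follow sperm outward on the first pass despite dilution. Sperm recovery stays normal, so a group difference in viscosity could pass unnoticed as a smoking effect.

We will therefore flag threads over 2 cm and plan four passes at the calibrated flow rate, reloading the outer output and discarding the inner. The first one or two count as conditioning, possibly through clearance of gel-like material. Purification is expected only afterward. Starting volume will exceed sixteen times the dead volume.

Companion aliquots containing fluorescent 10-µm beads will be counted and imaged at every pass. Cumulative carryover will be the product of the individual retained fractions, never an extrapolation from the first. Specimens whose beads fail to return inward will be diluted further or prewashed.

Because the supporting evidence is narrow and relies on beads, only fractions meeting a prespecified limit on stained leukocytes will enter the methylation model. Exclusions will be reported by smoking status and viscosity.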